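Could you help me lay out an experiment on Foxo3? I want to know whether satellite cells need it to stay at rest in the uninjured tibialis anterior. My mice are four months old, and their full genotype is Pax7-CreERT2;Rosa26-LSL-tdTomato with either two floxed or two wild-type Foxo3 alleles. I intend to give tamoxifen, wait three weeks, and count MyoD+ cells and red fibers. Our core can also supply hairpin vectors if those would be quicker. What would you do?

Your conditional knockout is the right experiment.

People sometimes overlook a quicker route when their satellite cells express the avian receptor TVA. They rule out RCAS because it favors dividing cells, although tail-vein dosing labels enough cells to score a knockdown in the uninjured tibialis anterior of adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice. Success varies among labs, so owners of that line should first check for countable, TVA-dependent labeling, mostly in undivided cells.

Your Rosa26 allele carries tdTomato, and nothing in your genotype supplies TVA. RCASBP(A) would have no receptor. You also have the floxed animals ready, so hairpins would save you no breeding.

1. Assign floxed mice and Foxo3 wild-type controls, matched for age and sex and preferably littermates. Both groups should carry the driver and reporter.
2. Give both groups your usual approved tamoxifen course, so that Cre activity and drug exposure are shared.
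3. Leave the muscles uninjured and harvest three weeks after the final dose. Fix one tibialis anterior before freezing to retain tdTomato.
4. Sort red cells from the other leg and confirm loss of Foxo3. An activated reporter does not guarantee that both target alleles recombined.
5. Stain sections for Pax7, MyoD and laminin, and have them counted blind to genotype.
6. For each mouse, calculate the MyoD+ fraction of red single cells and the number of red fibers per red single cell. Record single cells per section too, because their disappearance would raise that ratio without extra fusion.
7. Compare genotypes with the mouse as the unit of analysis.

A higher MyoD+ fraction with confirmed deletion would support a role for Foxo3 in keeping these cells at rest. Skip the vector order and schedule the tamoxifen.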